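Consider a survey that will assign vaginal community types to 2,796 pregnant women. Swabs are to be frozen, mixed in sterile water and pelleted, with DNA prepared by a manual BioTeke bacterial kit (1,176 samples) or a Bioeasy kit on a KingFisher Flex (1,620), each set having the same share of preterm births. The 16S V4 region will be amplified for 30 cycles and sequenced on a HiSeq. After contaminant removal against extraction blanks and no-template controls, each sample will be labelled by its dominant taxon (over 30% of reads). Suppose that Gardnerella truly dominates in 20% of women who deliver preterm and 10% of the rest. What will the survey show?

The survey should find Gardnerella dominant about twice as often in women who deliver preterm. If roughly 5% of births are preterm, that means about 28 of 140 women against 266 of 2,656, a difference well beyond ordinary sampling noise.

Using two kits could disturb this if they break open cells differently. A kit that lyses tough lactobacilli poorly, for example, would inflate Gardnerella's share of reads. To create a false association, however, that kit would have to handle a disproportionate share of preterm samples, and here the shares are equal. To hide the real one, it would have to relabel a large fraction of women. Most vaginal communities have one taxon far ahead of the rest, so moderate differences in recovery mainly move borderline samples, in both outcome groups. That may shift the percentages or soften the contrast a little.

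The expected result holds: Gardnerella will dominate in roughly 20% of preterm and 10% of other pregnancies, an odds ratio a little above two.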